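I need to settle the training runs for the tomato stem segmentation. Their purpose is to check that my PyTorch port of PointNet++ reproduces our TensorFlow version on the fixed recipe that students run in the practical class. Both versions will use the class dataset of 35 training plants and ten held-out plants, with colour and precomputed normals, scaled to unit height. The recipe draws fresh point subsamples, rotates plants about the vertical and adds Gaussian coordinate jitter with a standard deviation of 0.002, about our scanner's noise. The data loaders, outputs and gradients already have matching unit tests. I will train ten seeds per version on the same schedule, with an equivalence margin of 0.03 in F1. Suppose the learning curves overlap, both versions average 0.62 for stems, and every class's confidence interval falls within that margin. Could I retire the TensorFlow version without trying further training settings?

Two programs can agree for an uninteresting reason if both are failing, so the stem F1 of 0.62 deserves a moment. It is modest, but it is far from the zero I would get if the networks never predicted stems, and far from a ceiling that would squeeze their scores together. A faulty port has room to show itself in either direction.

The recipe may well be holding that score down. Subsampling leaves thin stems with few points, and jitter can blur fine geometry, although 0.002 amounts to only two millimetres on a plant a metre tall and is comparable to the scanner's noise. Denser sampling or different augmentation might do better. Both versions face the same limits, however, and these are the settings students will run. Improving them would answer a separate question from whether I have ported the code correctly.

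Could similar averages conceal different behaviour? The unit tests already match the loaders, outputs and gradients. What they leave open is mainly what accumulates during training, such as optimiser defaults or batch normalisation statistics, and overlapping learning curves with matching held-out scores make an important discrepancy there unlikely. Every class meets the margin, so good performance on leaves is not masking a problem with stems. With ten seeds per version and whole confidence intervals inside 0.03, I have positive evidence of equivalence, since noisy runs would have widened the intervals and failed the test.

Ten held-out plants would be thin support for a claim about tomatoes generally, but they are the very plants the class uses. Likewise, the versions might diverge at another learning rate or on a much longer schedule, yet the practical involves neither. More settings would cost time and computation without bearing on the decision.

Given those results, I would be confident that the port reproduces the class recipe within the margin I chose. I would retire the TensorFlow version without further runs.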